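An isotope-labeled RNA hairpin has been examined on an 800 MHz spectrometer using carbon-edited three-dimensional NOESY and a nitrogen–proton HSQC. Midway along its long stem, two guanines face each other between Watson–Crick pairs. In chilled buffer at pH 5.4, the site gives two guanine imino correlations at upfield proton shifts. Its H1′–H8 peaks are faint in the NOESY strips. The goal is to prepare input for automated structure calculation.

Consider what sets the height of a peak in a strip. Approximately,

height ∝ p × r⁻⁶ × T / W,

where p is the state's population, r is the proton separation, T is the fraction of signal surviving the editing delays, and W is the product of the linewidths.

Automatic calibration attributes everything to r. Moving from anti (3.7 Å) to syn (2.5 Å) should then give about ten times the signal. But a G–G pair in a stem often alternates between syn–anti and anti–syn. Sharing time lowers p, while exchange broadening lowers T and raises W. Together these can cancel the whole gain, and the software calls both bases anti.

The HSQC does not settle matters, because it detects iminos whether bonded or not. In a Hoogsteen pair, the anti imino binds the syn O6 and the anti amino binds N7. The syn imino faces water but can persist at low temperature and pH. Both iminos appear upfield.

The procedure follows from these facts.

First, start from that exchanging pair. Inspect for aromatic broadening and extra neighboring iminos, and remove broadened peaks from calibration.

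Second, drive p toward one. Obtain a synthetic hairpin with N1-methylguanosine at one mismatch position, where losing the imino donor selects syn. Unequal flanks may favor one orientation, so consider each position in turn.

Third, measure C8 by carbon–proton correlation, at natural abundance if necessary. Syn lies some 4 ppm downfield of stem anti values, even if C1′ is unshifted. Its H1′–H8 NOE should now rival cytosine H5–H6.

Fourth, confirm that the syn imino has gone and the others have scarcely moved. Trapping is established for only a few short duplexes, and widespread changes would make this analogue doubtful.

Fifth, run one calculation per orientation. Permit a C3′-endo syn residue with trans α and γ, without forcing a shortened C1′–C1′ separation.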